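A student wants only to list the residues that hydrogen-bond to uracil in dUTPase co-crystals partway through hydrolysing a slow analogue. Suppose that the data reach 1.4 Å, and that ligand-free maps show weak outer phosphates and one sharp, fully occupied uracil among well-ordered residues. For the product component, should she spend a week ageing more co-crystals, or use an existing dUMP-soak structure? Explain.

Model answer: Bias from the starting ligand is the usual worry, but these maps are calculated without one.

Importing a product pose does fix part of the model, and free parameters absorb such errors, as when forcing a pollutant uptake curve through zero hides an early burst and inflates the rate constant. Here, phosphate formed in the crystal may keep its post-inversion pose while soaked phosphate relaxes, leaving a peak that resembles an intermediate. A claim about phosphorus chemistry would need the aged reference.

For that error to mislead her, though, her answer must depend on the phosphate model. The uracil and its neighbours are located directly by the density, in one position common to substrate and product. A stray peak at phosphorus cannot change which residues touch the ring. She should use the existing structure and list the contacts.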